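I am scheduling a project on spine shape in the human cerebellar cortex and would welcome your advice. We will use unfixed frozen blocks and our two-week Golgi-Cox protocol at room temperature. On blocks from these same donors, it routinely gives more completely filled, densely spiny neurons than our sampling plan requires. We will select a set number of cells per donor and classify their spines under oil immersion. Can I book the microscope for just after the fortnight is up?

Yes, book it. The usual worry with thawed, unfixed human cerebellum is that warm impregnation leaves too little to analyse. A month at room temperature misses around three quarters of the neurons that ice water would bring out, and at body temperature the spines scarcely show. Anyone facing that shortage should move to a 30-day incubation on ice.

You already get a surplus of well-filled, spiny cells from these very donors, however, and your design takes a fixed number from each. The shortage that cold staining remedies is absent. Switching would add more than two weeks and could shorten the dendrites you can see, in return for extra cells that you would not use.

Prepare the slabs and solution as you normally do, with the usual care over mercury and chromium. Give every donor the same two weeks in the dark at room temperature, and apply the same cell selection rules throughout. Then section the tissue and start classifying spines on your original timetable.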